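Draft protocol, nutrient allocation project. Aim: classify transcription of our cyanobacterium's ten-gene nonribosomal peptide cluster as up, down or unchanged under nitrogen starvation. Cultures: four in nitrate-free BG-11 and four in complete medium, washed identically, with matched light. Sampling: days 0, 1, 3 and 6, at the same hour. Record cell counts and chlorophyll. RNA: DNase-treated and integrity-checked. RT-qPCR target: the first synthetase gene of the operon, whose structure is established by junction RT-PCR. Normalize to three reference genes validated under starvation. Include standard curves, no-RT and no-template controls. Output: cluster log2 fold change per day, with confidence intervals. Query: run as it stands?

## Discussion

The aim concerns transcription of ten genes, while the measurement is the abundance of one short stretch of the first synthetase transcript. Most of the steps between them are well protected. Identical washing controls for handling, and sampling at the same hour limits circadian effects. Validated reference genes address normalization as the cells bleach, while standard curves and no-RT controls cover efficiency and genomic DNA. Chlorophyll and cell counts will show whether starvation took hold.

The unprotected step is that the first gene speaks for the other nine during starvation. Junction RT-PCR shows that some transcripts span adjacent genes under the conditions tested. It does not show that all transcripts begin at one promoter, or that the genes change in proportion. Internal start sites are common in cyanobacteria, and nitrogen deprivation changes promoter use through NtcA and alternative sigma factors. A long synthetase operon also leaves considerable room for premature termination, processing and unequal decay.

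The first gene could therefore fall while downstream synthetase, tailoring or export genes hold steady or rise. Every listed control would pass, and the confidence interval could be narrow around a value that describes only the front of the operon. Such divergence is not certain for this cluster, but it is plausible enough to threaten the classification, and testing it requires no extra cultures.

Would adding a middle and a final amplicon be enough? That would catch a smooth decline along the operon. But an internal promoter or a stable processed fragment could affect just one or two genes, so three positions could agree while a tailoring or export gene between them moves the other way. With only ten genes, there is little reason to guess.

The protocol should therefore be amended to place an efficiency-tested amplicon inside every gene, measured on the same randomly primed cDNA on all four days. The output becomes a log2 fold change and confidence interval for each gene, without averaging across genes, which could cancel opposing responses. Where two genes seem to disagree, check whether their Cq difference shifts with starvation, since that comparison cancels reference error.

Call the cluster up or down only if the genes agree, and unchanged only if every interval excludes a meaningful change. Otherwise, report which genes fell, rose or showed no detectable change.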